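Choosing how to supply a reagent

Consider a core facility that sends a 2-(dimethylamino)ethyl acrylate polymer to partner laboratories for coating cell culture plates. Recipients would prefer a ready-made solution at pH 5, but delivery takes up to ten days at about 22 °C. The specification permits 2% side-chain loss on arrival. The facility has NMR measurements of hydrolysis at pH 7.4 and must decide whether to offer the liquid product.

Mild acid gives these esters modest protection. Although hydroxide falls 250-fold between pH 7.4 and 5, hydrolysis slows only about sixfold during its fast first day and twentyfold during the slower phase afterwards. Shipping decisions therefore need separate early and late rates measured at the shipping pH.

A conservative lifetime is −ln(1 − L)/k1, for permitted loss L and initial rate k1. With k1 around 0.016 per day, a 2% allowance lasts little more than a day. The facility should withhold the liquid unless measurements of both phases support ten days, which is unlikely.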